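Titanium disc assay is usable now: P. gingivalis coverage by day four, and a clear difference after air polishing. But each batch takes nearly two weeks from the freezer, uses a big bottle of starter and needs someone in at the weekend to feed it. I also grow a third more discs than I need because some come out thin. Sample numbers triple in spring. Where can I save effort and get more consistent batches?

Your biggest saving is probably to stop bringing every batch up from scratch. A standard inoculum should also reduce the thin discs. I'd make these changes in order:

1. Freeze a large bank of single-use vials from one purity-checked, late log culture in 15 to 20% glycerol at minus 80°C. Thaw 1 mL directly into about 10 mL of reduced broth and subculture once, streaking a purity plate alongside. Skipping the initial plate should save several days.
2. Shrink the starter. At 1 mL per disc in 24-well plates and OD600 0.1, 100 discs need only 10 mL of culture at OD 1, and seeding at 0.01 takes just 1 mL. Heavy seeding can reduce P. gingivalis biofilm on plastic. Titanium may differ, so compare 0.01, 0.03 and 0.1 with your current density and take the lowest that gives reliable coverage after rinsing on day four. If your films do need heavy seeding, use just enough dense suspension to cover each disc for a few hours, then top up.
3. Seed on Monday and harvest on Friday. Use a Friday subculture diluted enough to reach late log phase on Monday, finding that dilution with a small series first. Test a single Wednesday feed against your current schedule.
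4. Record where thin discs occur. Edge positions suggest evaporation, so fill spare wells with water and humidify the box. A trend with seeding order suggests settling or oxygen exposure, so mix often and use reduced medium. Scattered failures suggest the surface, so standardise cleaning and saliva coating. Keep reused discs separate, since air polishing can leave powder or alter the finish.
5. Prepare discs, saliva and supplements in bulk, and overlap batches so next week's starter grows during this week's run.

Before spring, run the streamlined method beside the current one twice, checking both coverage and the air polishing effect. If direct broth revival is unreliable, keep a weekly plate going and return to the bank every three or four passages. If fewer feeds give thinner films, restore weekday feeding.

Once failures are rare, cut your spares to about 10%. Set the rejection rule before treatment and randomise discs within each batch, so choosing good discs can't bias the comparison.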